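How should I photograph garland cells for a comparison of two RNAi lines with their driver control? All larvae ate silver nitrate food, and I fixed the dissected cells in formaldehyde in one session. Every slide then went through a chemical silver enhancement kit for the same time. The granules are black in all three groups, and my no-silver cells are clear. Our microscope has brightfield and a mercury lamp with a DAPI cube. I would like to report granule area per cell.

**Best answer:** Fix your brightfield illumination and camera settings on the driver control, then use them unchanged for every slide. Keep the background just below saturation, and switch off automatic exposure and automatic white balance.

You can leave the mercury lamp off. A timed UV exposure is useful when fixed nephrocytes contain yellowish silver inclusions that scarcely show against the background, because it browns them. Your enhancement step has already deposited metallic silver and made the granules black in every group, so there is no pale material in need of that treatment.

Go ahead and select clusters by a consistent rule, including those with few granules. Photograph several planes through each and merge them so that deposits at different depths are sharp. Outline the cells, apply one threshold throughout, and check that it picks up essentially nothing in the no-silver cells. Divide granule area by cell area and average within each larva before comparing lines. Enhancement enlarges deposits, so present the result as a relative comparison among slides processed together.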